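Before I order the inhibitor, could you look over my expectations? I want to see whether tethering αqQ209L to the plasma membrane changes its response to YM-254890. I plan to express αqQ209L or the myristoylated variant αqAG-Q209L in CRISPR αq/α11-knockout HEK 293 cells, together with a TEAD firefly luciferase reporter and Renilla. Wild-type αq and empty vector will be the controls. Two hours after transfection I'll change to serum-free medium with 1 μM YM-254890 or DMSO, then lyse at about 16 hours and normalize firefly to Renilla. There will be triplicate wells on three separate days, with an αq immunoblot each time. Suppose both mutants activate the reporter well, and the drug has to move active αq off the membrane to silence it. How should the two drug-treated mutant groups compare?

YM-254890 was characterised largely on wild-type αq, where it blocks GDP release. Its action therefore relies on an intact binding pocket and on the protein visiting the GDP-bound state. Q209L hydrolyses GTP poorly, so inhibition of an established active pool could be slow. Here, however, the drug arrives two hours after transfection, before much αq or luciferase has been made, and stays for about 14 hours. There should be little accumulated signal to obscure inhibition. Both mutants also retain the pocket, which lies well away from the modified N terminus.

The knockout host raises a second question, because cells lacking αq and α11 might have adapted in ways that alter the drug response. Yet the inhibitor binds the transfected subunit directly and needs no endogenous αq or α11. The cells retain Gβγ and the palmitoylation machinery, and strong reporter activation shows that the downstream pathway works. General resistance would affect both mutants and be exposed by the ordinary Q209L group. A misleading difference would require an adaptation that selectively protects the myristoylated protein, and nothing here suggests one.

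The comparison then turns on the anchors. Ordinary αqQ209L depends on reversible palmitoylation and can redistribute from the plasma membrane. The AG variant adds an effectively permanent myristate, which also favours repalmitoylation. If silencing requires departure from the membrane, this variant should escape it.

The drug-treated αqAG-Q209L group should therefore give a much higher firefly-to-Renilla ratio than the drug-treated αqQ209L group. Q209L should fall towards the wild-type and empty-vector baseline, while the variant should remain near its own DMSO level, with some partial inhibition possible if retention is incomplete. Each mutant should be expressed relative to its own vehicle control, with the planned blots confirming comparable expression. The design is suitable for testing this expectation, and the inhibitor can be ordered.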